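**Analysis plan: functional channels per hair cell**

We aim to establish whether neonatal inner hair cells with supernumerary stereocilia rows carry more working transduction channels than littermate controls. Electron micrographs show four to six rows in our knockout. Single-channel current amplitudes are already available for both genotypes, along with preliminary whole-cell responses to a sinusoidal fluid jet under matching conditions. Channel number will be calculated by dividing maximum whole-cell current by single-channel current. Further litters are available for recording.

The count depends chiefly on the numerator. Gentle sinusoids may underdrive these bundles, while forceful ones can split them, so a real excess of channels could vanish from the comparison. Preliminary currents will therefore count as lower bounds, even where they plateau.

New recordings will use two equal bursts separated by an excitatory step, with timing fixed across genotypes. Burst amplitude will remain below the level that separates rows in pilots. The step will start near 25% of peak drive and rise until the second response stops increasing, provided the bundle remains cohesive.

We will tabulate each burst's mean peak-to-peak current, I1 and I2, and compare R = I2/I1 between genotypes. Ratios exceeding one only when the step is present will be read as evidence of missed current. Sweeps following row separation or persistent current loss will be excluded.

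Channel number will equal the largest reproducible current divided by that genotype's single-channel current. Because this stimulus has little validation, no fixed correction factor will be applied to older recordings. Counts may remain incomplete and cannot assign channels to particular rows.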